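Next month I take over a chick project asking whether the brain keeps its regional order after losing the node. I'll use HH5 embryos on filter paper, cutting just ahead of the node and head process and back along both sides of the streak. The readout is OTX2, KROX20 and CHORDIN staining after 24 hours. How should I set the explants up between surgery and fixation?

That cut leaves two flaps flanking a hole, and I won't look at them until they've had a day to grow. Living flaps don't stay where they're put. If they have room to move, the order I see may record their movements more than their patterning.

These flaps are the halves of the neural plate, and the extraembryonic tissue around them spreads outwards. Left open and loosely confined, they fold separately, butt together in front and spill backwards into the hole. OTX2 often finishes behind KROX20 for that reason alone, and I'd wrongly report that order depends on the node.

I therefore need the midline to heal. I'll lift out the excised tissue, clear the yolk and saline, and push the sides together with an eyelash knife. Next I'll touch a soldering iron at about 250°C to the membrane, making small spots all round the explant's edge. There's no established distance, so I'll practise until the slot stays shut and nothing scorches. Before each dish goes into the incubator, I'll verify that the edges meet and mark which end is anterior.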